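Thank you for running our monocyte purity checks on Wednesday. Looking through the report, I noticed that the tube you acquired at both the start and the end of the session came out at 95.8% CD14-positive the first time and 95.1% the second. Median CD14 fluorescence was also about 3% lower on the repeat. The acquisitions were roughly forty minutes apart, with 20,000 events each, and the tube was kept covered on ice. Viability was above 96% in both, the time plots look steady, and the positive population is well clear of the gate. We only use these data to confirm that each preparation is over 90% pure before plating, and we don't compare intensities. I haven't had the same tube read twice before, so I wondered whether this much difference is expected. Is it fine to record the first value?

Yes, record the first value, 95.8%. That much difference is expected when a tube is read twice, and both readings are comfortably above your 90% cutoff.

With 20,000 events at this purity, counting alone can separate two readings by up to about 0.4 percentage points, or a little more if fewer events fall in the live gate. Small changes from settling, remixing and monocytes sticking to the tube easily account for the rest of your 0.7. A 3% shift in median fluorescence over forty minutes is also ordinary, and it has no bearing on your result when the positive population is so far from the gate. The steady time plots and high viability give no reason to repeat anything.

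For consistency, use the first acquisition as your standard for every preparation, since it is closest to the time of staining. You could enter this one as "95.8% CD14-positive, pass; same tube 95.1% after 40 minutes", which keeps the repeat on record without counting it as a separate sample.

Variation of this size would only matter if a future preparation came within about a percentage point of 90%, in which case it would be worth staining a fresh aliquot before deciding. This one is a clear pass.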